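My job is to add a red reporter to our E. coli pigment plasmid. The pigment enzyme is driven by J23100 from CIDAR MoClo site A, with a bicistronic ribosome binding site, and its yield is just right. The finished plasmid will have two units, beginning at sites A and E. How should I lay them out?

One layout would give a tuned, very short promoter different DNA immediately upstream. Such promoters aren't self-contained, probably because polymerase also grips bases ahead of the -35 box, where assembly leaves its scar. Buffering translation can't repair a loss of transcription.

If the enzyme goes second, its scar becomes E, where J23100 is known to be about twelve times weaker. I could lose pigment and blame the reporter's burden.

Four bases are enough to do that, so the enzyme stays behind A, and I'll check that the reporter is bright enough behind E. Should the enzyme ever have to move, a spacer designed to be neutral won't be dependable. I'd insert 36 random bases between E and J23100 in a fluorescent test construct, measure two 96-well plates of clones against the site A version, and retest and sequence the matches.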